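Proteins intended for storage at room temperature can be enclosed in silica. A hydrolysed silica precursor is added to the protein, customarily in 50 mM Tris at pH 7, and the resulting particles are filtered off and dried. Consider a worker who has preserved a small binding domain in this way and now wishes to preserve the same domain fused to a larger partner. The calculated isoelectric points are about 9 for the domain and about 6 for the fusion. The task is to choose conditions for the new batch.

The isoelectric point that matters is the whole fusion's, about 6. Acidic or near-neutral proteins can yield essentially no filterable powder in Tris, probably because they attract anionic silica poorly, and a basic domain may not compensate. Use 50 mM glycine at pH 7.4 without Tris or additives, monitoring the weakly buffered pH. Capture can then be nearly complete. Adding magnesium to Tris can produce precipitate while leaving most protein dissolved. Because evidence for glycine is limited, first compare buffers in 1 mL reactions, calculating capture as 1 − (protein mass in supernatant and wash)/(input mass).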